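## Dynasore can mimic strong FRET

In fixed, mounted cells expressing green and red fluorescent proteins, dynasore treatment adds diffuse fluorescence to both channels and cuts the apparent donor lifetime to about a third of normal. Standard lifetime analysis reads this as very strong FRET, whereas ligand-induced receptor dimerisation in the same cells shortens the lifetime by only about a tenth.

The likely reason is that dynasore itself fluoresces and persists through processing, although an impurity or a product of processing could also supply the light. Your best bet is to block dynamin another way. Try knockdown, dominant-negative dynamin or an inhibitor that passes the check below.

## Check the drug first

If you measure FRET in drug-treated cells, first take cell-free, untransfected and donor-only wells through your protocol with drug or vehicle. Record lifetime and raw intensity in both channels before fixation and after mounting, looking for added light or a shortened donor lifetime.

Even faint background matters: a contaminant with a third of the donor's lifetime that supplies 15% of the photons mimics about 10% FRET. A drug-treated donor-only reference should reveal the problem but may not correct it, because the contaminant's share varies with cell brightness. Trust extra washing, altered processing or background fitting only once it restores the vehicle donor-only lifetime.

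## Read the result

Calculate efficiency as E = 1 − τDA/τD, where τDA and τD are the donor lifetimes with and without acceptor. Donor-only wells in every plate row are a workable way to handle baseline drift, but they do not remove drug fluorescence.

With polarisation optics, you can also excite the donor and measure acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp). Ipar and Iperp are the parallel and perpendicular intensities, and G corrects for unequal detection.

Real FRET lowers both donor lifetime and acceptor anisotropy, whereas dynasore treatment shortens the apparent lifetime and raises anisotropy in the acceptor channel. Treat disagreement as a probable artefact and inspect the raw images for glow between cells. Other preparation problems also cause disagreement, and agreement does not rule out weak contamination.

## How far this holds

This is known for rat MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP after fixation, permeabilisation, borohydride treatment, rinsing and mounting in Mowiol. Check before relying on dynasore in live cells, other mountants or other FRET pairs. Vesicles can still appear under dynasore, so confirm that your treatment blocks internalisation.

Standard lifetime analysis against same-row donor-only wells remains appropriate for compounds with clean blanks. By default, leave dynasore out of fixed-cell FRET experiments and run the blanks on whichever drug replaces it.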